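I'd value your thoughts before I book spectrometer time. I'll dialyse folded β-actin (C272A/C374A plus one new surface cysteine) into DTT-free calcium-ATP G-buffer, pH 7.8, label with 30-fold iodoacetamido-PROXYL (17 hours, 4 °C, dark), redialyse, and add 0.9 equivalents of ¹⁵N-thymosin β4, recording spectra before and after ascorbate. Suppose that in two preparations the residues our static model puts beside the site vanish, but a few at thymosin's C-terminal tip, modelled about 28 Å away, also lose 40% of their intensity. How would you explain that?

Let's put rough numbers on that tip. For a 47 kDa complex, a nitroxide 28 Å away adds about 3 per second to proton relaxation, costing perhaps 10% of the intensity. Losing 40% takes nearer 20 per second, equivalent to about 21 Å. At 12 Å, though, the rate is around 500 per second, so spending just 3–4% of the time there would suffice.

Could we have labelled something else? Thirtyfold reagent overnight is generous, but the remaining cysteines are largely buried in cold, folded calcium-ATP actin, and amines react far more slowly at pH 7.8. Unless thymosin swaps between actins rapidly, a stray label on 5% of them removes only about 5% of the signal. At plausible exchange rates of a few to tens per second, we would still need substantial labelling beside the tip, which is unlikely. Leftover free PROXYL is weaker still as an explanation, since we would need near-millimolar amounts after dialysis, and it would affect exposed residues broadly.

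The label's tether can also close the gap by several ångströms. That may contribute, but it should also affect other residues lying in the same direction.

Our best explanation is that thymosin's C-terminal tip is mobile and briefly approaches the label while the rest stays bound as modelled. We should book the time and treat those ratios as ensemble averages. An identically treated C272A/C374A sample without the new cysteine should leave the tip unaffected, confirming that the effect comes from the intended site.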